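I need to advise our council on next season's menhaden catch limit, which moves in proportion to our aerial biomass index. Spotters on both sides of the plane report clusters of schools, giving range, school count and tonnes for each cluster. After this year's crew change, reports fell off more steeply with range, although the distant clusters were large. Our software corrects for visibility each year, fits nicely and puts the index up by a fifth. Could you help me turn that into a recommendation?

Verify the rise before raising the catch. Your new crew may break up nearby clusters more readily while reporting distant ones whole. The software would then compensate for fish already counted, and neither a good fit nor a size covariate protects you. A spurious fall in detection probability from 0.9 to 0.75 would produce your entire increase.

1. For each year, graph summed schools and summed tonnes in equal range bands, alongside report counts and mean cluster size. Regrouping leaves the sums intact. Bootstrap flight lines in case a few huge clusters conceal a drop.

2. If the sums are level, recompute every year as a strip transect within a shared flat range w. Divide tonnes inside by 2wL, where L is distance searched, and confirm that a smaller w agrees. If the sums fall, tighten the strip or model detection school by school.

3. Calibrate the crews against each other for tonnage estimates and sighting rates, and standardize for weather.

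4. Apply the catch rule to the revised change, with its interval. Present it as a relative trend, because submerged schools remain uncounted.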